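A collection step misleads when some of the target settles outside the part collected. Adrenal tumour cells grown in domes of gel illustrate this. Some crawl out and form organoids beyond the dome's edge, so counting only the dome understates yield and can make a productive well look empty. The loss stays invisible until someone looks elsewhere.

The following case comes from fermentation.

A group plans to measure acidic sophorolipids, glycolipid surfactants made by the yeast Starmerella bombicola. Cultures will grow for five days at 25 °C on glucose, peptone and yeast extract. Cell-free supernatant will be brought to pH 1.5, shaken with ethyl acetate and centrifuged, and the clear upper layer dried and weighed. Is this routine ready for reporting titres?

Here the upper layer is the dome, and the boundary below it is the unexamined floor. With rhamnolipids, a related class of surfactant, an interphase forms there, probably from proteins and peptides that trap product. Over 98% can disappear from the water while far less arrives in the solvent. Strong acid and a peptide-rich medium both favour that layer, so low sophorolipid titres are a reasonable suspicion, though not an established result.

For rhamnolipids in minimal medium, the answer is about pH 3, since either more acid or much less enlarges the interphase. That value cannot simply be borrowed. Extract triplicate aliquots at the planned pH and at 2, 3, 4 and 5. Assay the starting supernatant and both phases by HPLC, multiplying by measured volumes. Product found in neither phase estimates what the boundary holds. Adopt the pH with the highest recovery in the solvent and the cleanest boundary, and if a thick layer persists throughout, try a medium with fewer peptides.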